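A weak signal between a regulatory protein and ribosomes looks like evidence that they seldom meet. Yet the drug added to stall the ribosomes and preserve that association can itself reduce it. Strong, prolonged treatment probably makes the cell stop initiating translation, so adding more drug can make matters worse.

Consider also bone precursor cells, seeded in the morning and treated that afternoon. A drug may seem to provoke little stress because replating has already raised the signal in the controls, possibly through membrane tension as they spread. Each disappointment probably traces back to a cell answering a step that we thought was neutral.

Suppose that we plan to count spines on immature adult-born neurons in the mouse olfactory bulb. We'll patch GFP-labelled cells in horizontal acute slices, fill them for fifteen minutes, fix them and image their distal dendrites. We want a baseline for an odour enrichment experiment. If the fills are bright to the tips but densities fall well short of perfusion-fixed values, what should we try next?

Once more, the preparation acts on living cells. Slicing uproots them as replating does, and filling, like the stalling drug, is meant to help us see. If either removes spines, we would underestimate connectivity, and more dye couldn't reveal what had gone. Unlike a culture, an acute slice can't simply rest until tomorrow.

Immature dentate granule cells can show about 45% fewer spines after bright filling than after perfusion, possibly through retraction, so the gains in sliced CA1 are no general rule. For the bulb, this gives us only a suspicion. Next, image unpatched GFP cells in the same slices, alongside perfused cells matched for age, layer and brightness. A deficit in unpatched cells implicates slicing or fixation, and a further deficit in filled cells implicates patching or filling. Then test enrichment within one preparation, and check whether its ratio to control carries across preparations, as treatment ratios appear to in the dentate.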